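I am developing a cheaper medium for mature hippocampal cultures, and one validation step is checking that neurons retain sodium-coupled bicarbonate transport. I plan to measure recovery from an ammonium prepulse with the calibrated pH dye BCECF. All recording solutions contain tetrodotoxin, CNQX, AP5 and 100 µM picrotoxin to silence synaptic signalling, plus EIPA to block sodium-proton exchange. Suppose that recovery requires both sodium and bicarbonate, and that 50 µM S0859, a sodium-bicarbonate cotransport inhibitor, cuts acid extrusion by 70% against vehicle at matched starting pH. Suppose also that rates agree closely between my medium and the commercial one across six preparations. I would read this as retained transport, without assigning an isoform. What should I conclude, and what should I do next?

My reading depends on what else could produce this recovery. The inhibitor looks like the weakest link, since S0859 was characterised in heart cells, and I know that it also inhibits monocarboxylate transporters. Neurons have those, so a 70% reduction alone would not identify the mechanism. But lactate-proton export should not require both sodium and bicarbonate, and my recovery does. The ion substitutions carry the argument, with the drug as support. The remaining 30% could simply reflect incomplete inhibition.

Could sodium-proton exchange be escaping EIPA? If so, I should see recovery without bicarbonate, and I do not. Sodium-driven chloride-bicarbonate exchange could contribute, but that is still sodium-coupled bicarbonate transport, and I am not naming an isoform.

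Neurons also have pH disturbances that the simplest version of this assay ignores. Firing and glutamate receptor activation acidify them, and GABA-A channels let bicarbonate out. If S0859 or my medium altered network activity, the apparent extrusion rate could change. Tetrodotoxin, CNQX, AP5 and picrotoxin are present throughout, however, so those routes are largely closed. Matching the starting pH likewise removes the worry that the drug comparison merely reflects different acid loads.

That leaves the question of whose pH I am measuring. Mature hippocampal cultures commonly contain astrocytes, which load BCECF and have vigorous sodium-bicarbonate cotransport. A whole-field signal could therefore pass every test while hiding a neuronal deficit. Nothing suggests that this has happened, and the ordinary practice of measuring identified neuronal cell bodies clear of glia deals with it, so that is how I will draw my regions.

Close agreement across six preparations makes a large loss unlikely, although it cannot prove identical rates. If the results come out as supposed, I can conclude with good confidence that neurons in my medium retain sodium-coupled bicarbonate transport comparable to that in the commercial medium. I will report the difference with its confidence interval, count this step as passed, and move on to the rest of the validation without further transport experiments.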